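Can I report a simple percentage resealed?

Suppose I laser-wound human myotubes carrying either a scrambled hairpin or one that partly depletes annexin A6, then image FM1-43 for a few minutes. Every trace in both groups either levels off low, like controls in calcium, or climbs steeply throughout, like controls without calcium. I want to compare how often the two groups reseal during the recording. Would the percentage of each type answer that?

The standard approach counts clear dye failures, which can understate an effect when many traces are unclassifiable. Partial annexin A6 knockdown does that to about half the traces in one human line, making one-hour attachment worth scoring too. Results vary by lab, so inspect each batch of your own.

Your traces, however, all match one of the two reference patterns, leaving no undetermined cells to miscount. Dye alone answers your question. Divide low-plateau cells by all wounded cells in each group, and compare those percentages across independent experiments.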